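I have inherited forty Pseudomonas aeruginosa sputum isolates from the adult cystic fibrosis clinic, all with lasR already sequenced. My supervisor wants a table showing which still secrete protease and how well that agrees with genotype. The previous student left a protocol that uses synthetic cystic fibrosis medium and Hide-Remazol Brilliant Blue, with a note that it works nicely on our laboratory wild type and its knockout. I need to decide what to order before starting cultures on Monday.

That note only tells me that hide powder works in one genetic background. A clinical lasR mutant can look normal on hide while losing roughly two-thirds or more of its activity against casein and elastin. I could end up calling deficient isolates intact and then puzzling over their mutations. I will order skim milk and Elastin-Congo Red and build the table on those.

First I need comparable samples. I will grow replicates for 24 hours, filter them, dilute with medium to a shared harvest OD600 equivalent, and freeze single-use aliquots. My controls will be sterile medium, filtrate held at 95°C for 10 minutes, and matched parents and lasR mutants. I should borrow clinical pairs. The evidence covers few strains in one medium, so I want to see these assays work in backgrounds like mine.

For casein, I will load 30 µL onto a 6 mm paper disk on milk agar, leave it for 16 hours at 37°C, and subtract 6 mm from the clearing diameter.

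For elastin, I will shake 100 µL of filtrate with 10 mg of substrate in 900 µL of 100 mM Tris, 1 mM CaCl₂, pH 7.5, for 6–18 hours at 37°C. Then I will spin it down and read A495 against the blank.

Half the zone does not mean half the enzyme, so both assays need a wild-type dilution series to give me the usable range and relative activities.

With the sequences out of sight, I will put each cutoff between the proficient and deficient controls, leaving room for scatter. Two retained activities mean intact and two low ones mean reduced, however blue a hide tube turns. Borderline or split results get repeated, and stubborn splits get listed by substrate.

Only then will I compare genotypes. For mismatches, metallic sheen and low 3-oxo-C12-homoserine lactone would support LasR deficiency. Any mismatch I confirm stays in the table.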